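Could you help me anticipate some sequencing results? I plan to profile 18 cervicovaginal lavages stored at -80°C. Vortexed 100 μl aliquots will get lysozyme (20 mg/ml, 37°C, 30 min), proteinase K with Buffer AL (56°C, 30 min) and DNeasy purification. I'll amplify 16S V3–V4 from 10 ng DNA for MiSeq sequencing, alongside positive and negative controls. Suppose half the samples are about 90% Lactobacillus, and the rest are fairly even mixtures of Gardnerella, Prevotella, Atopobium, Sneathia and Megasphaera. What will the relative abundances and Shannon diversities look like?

Lysozyme cuts peptidoglycan, and proteinase K with the chaotropic Buffer AL then breaks open the weakened cells. Prevotella, Sneathia and Megasphaera lyse readily, while lactobacilli and Atopobium have tougher walls, so it is natural to ask whether 30 minutes will open enough of them. However, 20 mg/ml for that time is a standard Gram-positive pretreatment, and your communities are very far apart. Even if Lactobacillus DNA were recovered at half the efficiency of everything else, a 90% sample would still read about 82%. Halving one member of an even five-genus mixture would lower its Shannon index only from 1.61 to about 1.58. Blurring the groups would take something like tenfold under-recovery of lactobacilli, which is unlikely with this protocol.

You should therefore see two clearly separated groups. About nine samples will be dominated by Lactobacillus, at roughly 85–95% of reads, with a short tail of minor taxa. Their genus-level Shannon indices, using natural logarithms, should be roughly 0.3–0.7.

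The other nine will show Gardnerella, Prevotella, Atopobium (possibly labelled Fannyhessea), Sneathia and Megasphaera at roughly 10–30% each, with some unevenness from 16S copy number and amplification. Expect Shannon indices of roughly 1.4–1.8, depending on how many minor genera accompany them.

Values will be somewhat higher if you calculate them from sequence variants, and 1.44 times as large if your software uses base-2 logarithms, but the mixed communities will remain distinctly more diverse.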